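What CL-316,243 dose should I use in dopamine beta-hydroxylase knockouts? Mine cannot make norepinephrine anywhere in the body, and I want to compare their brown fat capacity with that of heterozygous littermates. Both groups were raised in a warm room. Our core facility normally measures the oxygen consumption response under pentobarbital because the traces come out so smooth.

A whole-mouse CL response reflects the heart and lungs as well as fat. Without sympathetic support, these probably falter under pentobarbital, which can make normal fat appear weak. That explanation remains untested.

Use 1 mg/kg subcutaneously, but skip the anesthetic. Acclimate mice singly for 90 minutes at 33 °C, inject saline as a handling control, and let them settle before CL. Your readout is the sustained rise above baseline, roughly 40–180 minutes later. Before blaming brown fat for any deficit, digest fresh tissue and measure its CL-stimulated respiration, where circulation cannot limit it.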